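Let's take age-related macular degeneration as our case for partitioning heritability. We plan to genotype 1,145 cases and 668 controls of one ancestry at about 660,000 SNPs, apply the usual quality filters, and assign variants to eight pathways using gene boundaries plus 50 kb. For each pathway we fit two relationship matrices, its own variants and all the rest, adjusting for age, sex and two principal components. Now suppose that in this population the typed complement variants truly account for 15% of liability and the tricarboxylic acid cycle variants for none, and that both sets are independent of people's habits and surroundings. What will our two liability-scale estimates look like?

Your readout responds to whether people who are more alike at a pathway's SNPs are also more alike in disease status, after allowing for the rest of the genome. For something else to imitate that signal, it must track those particular genotypes.

Smoking is the obvious omitted factor, since it strongly affects macular degeneration. But you have specified that both variant sets are independent of habits and surroundings. Smoking therefore contributes to the residual, or partly to the background genetic component, and remains part of the total liability against which the 15% is defined. Adjusting for it might improve precision slightly, but omitting it should neither create a tricarboxylic acid cycle signal nor erase the complement one.

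Could your 50 kb windows borrow signal from neighbouring risk genes? That can happen when interpreting pathways, but you have defined the truth in terms of the typed variants themselves. The second matrix also absorbs background polygenic effects, and substantial ancestry confounding is unlikely in one ancestry with principal component adjustment.

The remaining concern is scale. Cases make up 63% of your sample, so conversion must use that fraction and a suitable population prevalence. Oversampling cases and having a few large, correlated effects around CFH can make the estimate somewhat inexact, but are unlikely to obscure a contrast this large. Small SNP sets also give much tighter estimates than a genome-wide matrix does with 1,813 people.

You should see a clearly positive complement estimate in the neighbourhood of 15%, with a rough uncertainty of several points, and a tricarboxylic acid cycle estimate at or near zero. If variances are constrained to be nonnegative, the latter will land on zero about half the time and otherwise usually be a nonsignificant fraction of a percent up to roughly 2%.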